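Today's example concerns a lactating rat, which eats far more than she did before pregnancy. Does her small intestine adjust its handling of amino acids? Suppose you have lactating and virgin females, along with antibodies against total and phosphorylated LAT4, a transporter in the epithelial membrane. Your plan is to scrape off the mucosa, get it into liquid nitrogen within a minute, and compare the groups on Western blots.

That minute sounds reassuring, yet you may have little intact LAT4 left. Your slide probably crushes cells into the gut's own digestive enzymes. So take longer and collect clean, whole villi.

Keep everything ice-cold, with protease and phosphatase inhibitors present. Open the intestine, wash it three times in PBS lacking calcium and magnesium, and give it half an hour in 2 mM EDTA. Shake the villi loose in fresh buffer and pellet them before lysis. In mice, phosphorylation changes remain detectable after that wait. For rats we are extrapolating, so blot a practice preparation first.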